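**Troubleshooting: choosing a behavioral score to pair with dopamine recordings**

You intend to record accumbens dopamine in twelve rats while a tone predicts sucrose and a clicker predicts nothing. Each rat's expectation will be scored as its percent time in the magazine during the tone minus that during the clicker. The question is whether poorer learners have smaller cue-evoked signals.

**Problem:** A rat scoring near zero may have learned. Some rats distinguish food cues through entries or latency while their time barely differs.

**Fix:** Calculate tone-minus-clicker differences in entries, percent time and reversed latency (cue length minus latency). Plot dopamine against each. As an extra summary, you can z-score the trial values within each rat and extract its first principal component, although this cannot certify anyone as a poor learner.

**Action:** Publish all three plots, and test learning independently before describing low-dopamine rats as impaired or as merely responding differently.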